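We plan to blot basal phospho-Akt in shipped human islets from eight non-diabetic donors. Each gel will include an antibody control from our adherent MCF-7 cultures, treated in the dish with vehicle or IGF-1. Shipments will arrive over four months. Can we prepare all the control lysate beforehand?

A control made by stimulating live cells can fail if recent handling has blunted their responses. Human islets, even from non-diabetic donors, sometimes resist insulin and IGF-1, partly through mTOR/S6K1 feedback possibly caused by isolation and shipping. Labs differ on this, so anyone stimulating islets should check, and 90 minutes of IGF-1 with mTOR-damping MSDC-0160 can restore the response.

That concern applies when the cells being stimulated are isolated, shipped islets. Yours stay in their dish, and MCF-7 cells are a standard IGF-1 responder. Your islets are never asked to respond.

So yes, make one batch with IGF-1 alone. Lyse it cold with phosphatase and protease inhibitors, store single-use aliquots at −80°C, and load the pair on every gel.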